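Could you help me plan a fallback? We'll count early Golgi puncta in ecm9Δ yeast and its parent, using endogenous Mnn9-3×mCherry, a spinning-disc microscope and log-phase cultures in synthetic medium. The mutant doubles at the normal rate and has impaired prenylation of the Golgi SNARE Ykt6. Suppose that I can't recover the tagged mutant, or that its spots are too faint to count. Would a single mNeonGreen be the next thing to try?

Before changing colours, consider that your reporter works in the process you have perturbed. Anything attached to a molecule can spoil its contacts or add new ones, and the cost depends on its surroundings. In RNA target mapping, a capture tag built into a probe can bury the true signal, probably by sticking to other RNAs, and chemists escape by using a tiny handle instead.

Shrinking the attachment would address only half of your problem. Mnn9 helps mannosylate wall proteins, and a bulky fusion probably weakens it beyond what ecm9Δ tolerates, normal doubling notwithstanding. But Mnn9 also needs retrograde transport to stay in place, and this mutant's Golgi holds less of it even without a tag. You could build the smaller fusion and then report missing cisternae that are really there.

Change the protein. Anp1 has both faults too, so pick something outside the pathway that is already known to tolerate tagging in ecm9Δ: Yol107w with C-terminal 3×EGFP. Verify its overlap with Anp1 in the parent, compare it with Sec7 in both strains, and measure whole-cell as well as punctate signal. Any difference in counts should disappear when you restore ECM9.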